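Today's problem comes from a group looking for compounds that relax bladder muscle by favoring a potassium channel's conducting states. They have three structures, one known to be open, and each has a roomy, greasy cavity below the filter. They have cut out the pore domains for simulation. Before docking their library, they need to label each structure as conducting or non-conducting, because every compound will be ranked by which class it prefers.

Those labels depend on letting the backbone move. Pin it, and you may prevent the slight helix closure that drives water out, so a closed pore lands in your conducting class. After restrained equilibration, therefore, lift all protein position restraints. Wait at least 200 ns at zero voltage, until shape and hydration settle, and then measure current, still unrestrained. Treat all three alike. Label a pore non-conducting only when water and current are both far below the open reference. Remember when you dock that this label belongs to the relaxed coordinates.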